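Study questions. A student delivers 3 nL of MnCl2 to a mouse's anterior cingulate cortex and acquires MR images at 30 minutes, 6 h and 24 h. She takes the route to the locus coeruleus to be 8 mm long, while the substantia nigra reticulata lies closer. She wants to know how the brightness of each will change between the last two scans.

**When could label reach the locus coeruleus?** Dividing 8 mm by about 5 mm/h gives 1.6 hours, so distance cannot rank changes after 6 h.

**Which way should each region change?** The directly supplied locus coeruleus should fade as the deposit empties. The nearer nigra should brighten, possibly because the heavily loaded striatum keeps feeding it.

**How can she check this tentative prediction?** She should confirm that the source faded, then compare 100 × (S(t)/S(30 min) − 1) at both delayed times across several mice, where S is normalized mean regional intensity.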